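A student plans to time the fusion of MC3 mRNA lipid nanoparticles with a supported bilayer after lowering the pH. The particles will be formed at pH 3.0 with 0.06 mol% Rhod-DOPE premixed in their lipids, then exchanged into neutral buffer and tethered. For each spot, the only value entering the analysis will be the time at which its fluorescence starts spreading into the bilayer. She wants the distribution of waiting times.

**1. When would it matter how this dye's brightness depends on particle size?**

It would matter if she converted intensity into radius or divided a cargo signal by it. In MC3 mRNA particles made this way, premixed Rhod-DOPE follows volume, although phospholipid labels are commonly assumed to follow area. Relative radius then requires a cube root, and cargo per rhodamine barely changes with size. An area measurement would call for exchanging 0.35 mol% of unlabelled DMPE-PEG for Atto-488-DMPE-PEG.

**2. Does her analysis depend on either scaling?**

No. Each particle contributes only a time. The dye shows where the particle is and when its lipid begins to enter the bilayer, and the recorded onset is the same whichever power of radius she assigns to the initial brightness.

**3. How should she proceed?**

She should use Rhod-DOPE as an ordinary lipid marker, with no added label or size calibration. She should locate each spot, find the first frame showing outward spread, subtract the time of acidification, and plot the resulting waiting times.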